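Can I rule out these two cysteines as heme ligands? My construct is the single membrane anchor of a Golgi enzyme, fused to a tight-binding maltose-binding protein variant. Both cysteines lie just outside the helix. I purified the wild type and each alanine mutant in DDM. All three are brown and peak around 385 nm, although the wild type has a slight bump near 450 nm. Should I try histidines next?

Don't exclude them yet. Your wild type may already have lost a ligand in DDM (dodecyl maltoside), leaving the mutations little to change. Heme can stay attached through one cysteine, so brown color settles nothing. That bump could be the remnant of a two-thiolate site.

Divide wild-type membranes in 50 mM Tris, pH 7.4, with 150 mM NaCl. Give one portion 1% Triton X-100 and the other 2% DDM. Make the Triton fresh, since peroxides distort heme spectra. After an hour at 4°C, spin at 40,000 × g for 30 minutes. Run amylose columns in 0.1% Triton and 0.2% DDM, respectively, adding 10 mM maltose to elute. Use each elution buffer as its sample's blank. Triton obscures 280 nm but leaves the Soret region clear.

If Triton reveals peaks near 370 and 450 nm, repeat your mutants there. Collapse to one band implicates the missing cysteine. Check heme coelution by gel filtration, confirm thiolates by EPR, and report both detergents.

This behavior is sparsely documented and doesn't affect every fragment, so let your own comparison decide.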